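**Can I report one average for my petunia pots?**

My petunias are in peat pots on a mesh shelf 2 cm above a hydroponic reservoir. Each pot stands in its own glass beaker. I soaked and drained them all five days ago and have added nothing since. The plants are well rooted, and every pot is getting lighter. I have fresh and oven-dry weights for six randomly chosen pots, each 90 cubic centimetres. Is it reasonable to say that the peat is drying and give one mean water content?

**Best answer**

Yes, that is reasonable for your setup.

Pots just above a reservoir need more thought when their roots hang into the liquid. Three or more wet roots clinging together over a centimetre or two can carry up enough solution to keep peat above 70% water by volume. Pots without that connection may dry, and a single mean then describes neither group well.

Your pots stand in glass beakers, however. No matter how many roots grow through the bottom of the peat, the glass keeps them from the reservoir. Nothing replaces the water lost through evaporation and transpiration, which agrees with your falling weights.

For each sampled pot, subtract the oven-dry weight from the fresh weight in grams, leaving the shoot and beaker out of both. Multiply the difference by 100 and divide by 90 to get percent water by volume. Then report the mean and standard deviation of the six values, noting that the pots stood in beakers and were sampled five days after their last watering.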